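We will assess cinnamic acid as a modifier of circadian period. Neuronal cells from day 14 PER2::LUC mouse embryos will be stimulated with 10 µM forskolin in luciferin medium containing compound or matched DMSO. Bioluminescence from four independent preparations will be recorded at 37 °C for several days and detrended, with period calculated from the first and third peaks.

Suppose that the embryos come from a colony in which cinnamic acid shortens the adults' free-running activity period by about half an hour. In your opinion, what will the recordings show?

The main question is whether the adult effect should carry over to your cultures. Free-running activity reflects the suprachiasmatic network, and cinnamic acid could act through a metabolite or through coupling that cultured embryonic neurons lack. However, those neurons can run the same core feedback loop, forskolin synchronizes them, and you are applying the compound directly and continuously. A sustained change in behavioural period is most simply explained by a change in that shared oscillator, and nothing here points to an indirect route. The size may differ, since exposure differs and cultures are less buffered than the intact pacemaker.

I would also consider whether the readout could hide or mimic the shift. A half-hour shortening brings the third peak about an hour closer to the first, which should be resolvable with frequent sampling and clear rhythms. The first peak can carry some of the acute forskolin response, but both arms receive that stimulus, so the compound would have to distort it selectively by about an hour to cancel the effect. Checking later peaks in the same traces would reveal this. A steady effect on luciferase activity would mainly alter brightness, leaving peak spacing largely intact.

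I expect damped circadian rhythms in both arms, with a shorter period under cinnamic acid, provided the concentration is active and nontoxic. Treated peaks should fall progressively earlier than the DMSO peaks. As a rough estimate, the shortening will be tens of minutes to an hour or so per cycle, and it need not match the adults' half hour.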